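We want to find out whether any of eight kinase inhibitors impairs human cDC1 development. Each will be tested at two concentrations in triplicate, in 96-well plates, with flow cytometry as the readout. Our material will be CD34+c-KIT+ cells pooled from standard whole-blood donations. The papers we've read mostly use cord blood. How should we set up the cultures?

You need to detect a fall in output, using methods established for a different cell source. Such methods may support the new cells poorly, and when the untreated baseline is low, further losses are hard to tell from noise.

Standard donations contain non-mobilized progenitors, which can fail to proliferate in cytokines alone and give sparse cultures on the usual OP9/OP9-hDLL1 mixture. With few cDC1-like cells in your vehicle wells, a real inhibitor could pass as harmless.

Start the sorted cells directly on irradiated feeders, using three human bone marrow mesenchymal stromal cells for each OP9-hDLL1 cell. The human stroma probably helps the progenitors grow, while the mouse line drives differentiation through Notch. Use 3,000 feeders and 1,000 progenitors per round-bottom well, supply the differentiation cytokines, and replace half the medium every six to seven days. Roughly 100-fold expansion is achievable, about ten times the OP9-only yield, with better representation of cDC1-like cells.

This advantage isn't consistent across labs. Compare both feeder mixtures with vehicle alone, and begin dosing once replicate wells give enough gated cells to reveal a drop.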